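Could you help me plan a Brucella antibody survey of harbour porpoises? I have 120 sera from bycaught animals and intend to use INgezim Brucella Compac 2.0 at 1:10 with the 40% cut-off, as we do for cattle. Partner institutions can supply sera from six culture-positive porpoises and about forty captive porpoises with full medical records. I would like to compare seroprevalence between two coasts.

A blocking ELISA produces its result when something in the serum stops the kit's antibody from binding, so that less colour develops. The cut-off that turns lost colour into a diagnosis was set for livestock, and it does not automatically carry over to other animals.

In dolphins, your kit flags around one in fifteen presumably brucellosis-free zoo animals at 1:10, and one in four at 1:5. A dilution of 1:20 removes those positives and retains culture-positive striped dolphins. Porpoises might behave similarly, which would inflate your prevalences, so check before you either run the survey or alter the protocol.

1. Go through the captive animals' records. Accept as negatives only those with no wild contact, no compatible illness and earlier negative serology. You want about forty, so seek replacements for any rescued from the sea.

2. Test these and the six culture-positive sera in duplicate at both 1:10 and 1:20. For the latter, use 5 µL of serum and 95 µL of diluent. This comparison matters more than anything else in the plan.

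3. Measure optical density (OD) at 450 nm, take inhibition as 100 × [1 − (sample OD / negative control OD)], and apply the 40% threshold.

4. Count the misclassified animals in each group at each dilution.

My bet is on 1:20, but two results would change my mind. If 1:10 gets every reference animal right, I would leave your protocol alone. If neither dilution separates the groups, I would run both groups in duplicate at 1:5, 1:10, 1:20 and 1:40, pick whichever finds the most culture-positive porpoises without false positives, and examine stubborn reactors among the negatives by another method.

If 1:20 removes false positives and holds on to the true ones, use it for all 120 sera from both coasts.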